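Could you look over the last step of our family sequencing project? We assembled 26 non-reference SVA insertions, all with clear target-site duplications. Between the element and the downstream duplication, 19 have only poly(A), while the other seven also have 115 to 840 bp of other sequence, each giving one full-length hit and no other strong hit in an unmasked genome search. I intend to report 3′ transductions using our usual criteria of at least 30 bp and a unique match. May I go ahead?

Use your usual criteria and report seven of 26, or about 27%.

Those criteria undercount in two circumstances. One is when an insertion carries a very short piece of its parent's flank, sometimes only about 9 bp of the parent's target-site duplication. Such a piece has to be confirmed against candidate parents. The other is when a segment hits several loci because the reference holds sibling insertions, which have to be excluded to reveal the origin.

Your inventory accounts for all 26 insertions and shows neither circumstance. Nineteen have no extra sequence to test. The shortest of the remaining segments is nearly four times your cutoff, and each has a single location. The filters therefore remove nothing, and a search for short parental matches would have nothing to work on.

Tabulate the seven segments with their lengths and origin coordinates. Look upstream of each origin for a source SVA, but keep the call if none is there, since sources can be rare or lost. State the counts beside the percentage, because 26 insertions give only a rough rate.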